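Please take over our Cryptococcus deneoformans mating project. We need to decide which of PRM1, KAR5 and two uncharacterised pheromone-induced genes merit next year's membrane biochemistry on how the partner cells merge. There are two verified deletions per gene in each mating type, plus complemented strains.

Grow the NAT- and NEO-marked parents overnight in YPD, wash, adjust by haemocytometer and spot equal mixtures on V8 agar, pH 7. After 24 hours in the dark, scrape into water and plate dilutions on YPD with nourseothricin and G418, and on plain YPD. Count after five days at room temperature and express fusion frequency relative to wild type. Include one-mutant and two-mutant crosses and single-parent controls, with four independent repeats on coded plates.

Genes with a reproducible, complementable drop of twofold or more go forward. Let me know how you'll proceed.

Let's follow a pair of cells from the V8 spot to a counted colony. They exchange pheromone, make contact, remodel their walls and merge their membranes. We then scrape them into water and ask the product to grow for five days on two drugs. Membrane merger is over before scraping, but the colony also depends on everything that happens afterwards.

Could unfused partners mate on the selection plate? That seems unlikely, since rich medium discourages mating and each parent faces a drug it cannot resist. Single-parent controls cover spontaneous resistance, while plain YPD reveals gross differences in viability. The brief spell in water should be tolerable for walled cells, and independent deletions with complementation deal with stray mutations.

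The harder problem is what a successfully fused cell must do next. Its resistance markers sit in separate nuclei, so it must either maintain both nuclei as a growing dikaryon or fuse them and bud as a diploid. Kar5 is expected to act in nuclear fusion. A mutant could therefore merge its plasma membranes normally, then shed singly resistant daughters that cannot grow. Dikaryotic growth at room temperature might rescue some colonies, but we cannot assume it does so equally across strains. Any resulting drop would be reproducible and complementable, and would pass our threshold. Either unknown gene could behave similarly, and plain YPD, dominated by unfused parents, would not expose it.

I am fairly confident that colony counts alone risk sending a gene that acts after merger into a year of membrane biochemistry, though I cannot say KAR5 will do this. I will run the crosses as described, with one addition. We will label the parents with different cytoplasmic fluorescent proteins and score mixing among contacting pairs taken directly from V8, at intervals through 24 hours. Genes will go forward only if mixing itself shows the complementable twofold drop. Normal mixing with fewer colonies would point to a later defect.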